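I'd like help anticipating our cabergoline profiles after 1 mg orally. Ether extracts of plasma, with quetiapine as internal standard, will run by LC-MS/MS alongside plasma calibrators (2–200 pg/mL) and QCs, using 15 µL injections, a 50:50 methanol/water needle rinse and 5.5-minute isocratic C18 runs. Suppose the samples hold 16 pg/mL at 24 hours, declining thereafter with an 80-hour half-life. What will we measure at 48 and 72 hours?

Let's put the decay on the board first. With an 80-hour half-life, each day leaves about 81% of the drug, taking us from 16 to 13.0 and then 10.6 pg/mL. Both values are over five times our lowest calibrator.

The detector responds to cabergoline ions whichever vial they came from, so we should consider carryover. This is a lipophilic base, and an unacidified methanol/water rinse may leave some behind. But to add even 1 pg/mL, we would need 0.5% carryover from the top calibrator, or about 6% from the preceding 24-hour sample. An illustrative 0.1% would add just 0.2 or 0.02 pg/mL. With samples in time order, there is no concentrated neighbour to flatten this tail, and a blank after the top standard will show whether the rinse is adequate.

Could plasma imitate or hide the signal? Quetiapine has a different mass, and retention time plus the selected transition makes a sizeable interfering peak unlikely. Without drug, we should see essentially nothing, as the predose sample can confirm. Ether extraction also leaves much of the suppressing material behind, and any remainder should be fairly similar across one person's late samples.

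We should therefore measure about 13 pg/mL at 48 hours and 10.6 pg/mL at 72 hours, give or take roughly 1 to 2 pg/mL of assay error. That shallow decline is what the long half-life predicts.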